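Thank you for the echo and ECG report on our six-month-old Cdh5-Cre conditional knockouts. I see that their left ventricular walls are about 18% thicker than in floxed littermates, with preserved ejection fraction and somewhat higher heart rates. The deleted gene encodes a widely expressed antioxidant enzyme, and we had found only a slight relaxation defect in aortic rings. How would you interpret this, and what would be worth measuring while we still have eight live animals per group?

I would read this as compensated hypertrophy and check for raised blood pressure first. Nearly normal aortic rings don't exclude that, because resistance arteries, kidneys and autonomic tone set pressure. The faster heart rate could reflect sympathetic drive or impaired baroreflexes, provided anesthetic depth and temperature were matched.

A neural cause is a serious candidate because constitutive Cdh5-Cre, at least JAX 033055, can recombine in nodose and dorsal root sensory neurons while sparing sympathetic stellate neurons. If your allele is deleted there, oxidative injury could weaken vagal reflexes and leave sympathetic drive unopposed.

The priority is telemetry, with 7 to 10 days of recovery followed by at least 72 hours of recording. That gives you pressure, its variability, conscious heart rate and spontaneous baroreflex sensitivity. Tail cuff after five days of training is a reasonable fallback. Responses to atropine, propranolol and hexamethonium on separate days can then test the autonomic contribution.

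Before surgery, check gait and rotarod performance for ataxia, and collect urine for albumin and catecholamines, and blood for renin, creatinine and a full count. Cdh5-Cre also deletes in blood cells, where losing an antioxidant enzyme could cause anemia and tachycardia. Add diastolic function and coronary flow reserve by echo, since normal pressure and reflexes would point toward cardiac microvascular dysfunction.

At termination, measure heart weight relative to tibia length, myocyte size, fibrosis and capillary density, and book the myograph for fresh mesenteric arteries. Check nodose and dorsal root ganglia for neuronal deletion and degeneration, and myocytes, marrow and sympathetic ganglia for deletion. Use in situ methods for the solid tissues, as their vessels will make bulk PCR positive, and echo some Cre-only mice if available. Before calling this endothelial, repeat with Tie2-Cre or adult-induced Cdh5-CreERT2, confirming that endothelium is targeted and neurons are spared.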